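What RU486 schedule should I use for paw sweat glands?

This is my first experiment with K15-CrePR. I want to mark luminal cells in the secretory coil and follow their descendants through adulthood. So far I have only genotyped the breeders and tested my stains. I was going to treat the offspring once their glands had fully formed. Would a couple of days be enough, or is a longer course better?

Age matters more than duration here. Treat pups once daily from P5 to P9, after piloting a suitable dose, and then leave them untreated until they reach the age you need. The K15 promoter seems to favor luminal cells while glands are forming but is active in both coil layers later. In adults, a couple of days already labels myoepithelial cells, which survive for months and can make luminal cells look bipotent.

Before committing to the wait, sample paws at P22, stain for K8 and smooth muscle actin, and count confocal stacks. Divide each animal's labeled myoepithelial count by its total labeled coil count. You want roughly zero, plus clearly more luminal label than vehicle gives. If that fails, try less drug at the same age or validate another driver.

Judge your final samples against this baseline and against age-matched vehicle litters housed separately, which reveal leak.

This hasn't worked uniformly across labs. Run an adult-induced pilot with your own reporter to see whether it marks both layers while pup induction marks one.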